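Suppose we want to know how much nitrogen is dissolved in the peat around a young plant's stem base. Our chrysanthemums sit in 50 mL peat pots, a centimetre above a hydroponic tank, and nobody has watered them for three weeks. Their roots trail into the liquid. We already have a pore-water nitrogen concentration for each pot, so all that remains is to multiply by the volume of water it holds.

Most people would assume nearly dry peat, which could make the answer severalfold too low. Just three roots stuck together can wick enough solution to keep a pot over 70% water by volume. Peat can thus be dry before roots cross and sodden afterwards, depending on whether they bundle.

So inspect without lifting, and group pots by absent, separate or bundled roots in the solution. Oven-dry samples from each group, count each gram lost as a millilitre, and multiply by concentration. Evidence for that percentage is slim, so use your own weights.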